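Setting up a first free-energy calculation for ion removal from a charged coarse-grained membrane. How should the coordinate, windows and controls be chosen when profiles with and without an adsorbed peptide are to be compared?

I'd use umbrella sampling on one tagged ion, with its vertical distance from the membrane centre as the coordinate. Define that centre from the lipids alone so it means the same thing in both systems. If the membrane undulates or the peptide dents it, use a local cylindrical reference about 1.5 nm in radius. Keep the ion near the peptide with a flat-bottomed lateral restraint, and apply the same restraint at an equivalent control site.

Space windows 0.1 nm apart, from just inside the bound position to 2 or 3 nm beyond the outermost headgroups and peptide. Start with 1000 kJ/mol/nm², moving to 0.05 nm spacing and stiffer springs where the profile is steep. Run 10 to 20 ns pilots to check overlap, then allow roughly 50 ns of equilibration and 200 to 500 ns of production per window. Leave enough water for the profile to flatten well before the membrane's periodic image.

Match the lipids, water model, electrostatics, temperature and bulk salt. Balance the peptide's charge with monovalent ions, since changing the divalent count alters binding by itself. Equilibrate adsorption first, then run at least three independent sets per condition with different ions and peptide poses, because variation between sites can exceed bootstrap errors.

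Process both conditions with the same WHAM settings, zero them in bulk water, and compare the first and second halves of production. Also seed some windows from an inward pull. Disagreement usually means slow headgroup exchange, which calls for replica exchange between windows or coordination number as a second coordinate.

If yours is a Martini 2 lipopolysaccharide membrane, depleting calcium can freeze the headgroups and their water while windows still look converged. Polymyxins bring this on at milder depletion, which may reverse their apparent effect. Check each window for sharp spots in time-averaged density maps and reduced phosphate fluctuations relative to an unbiased, peptide-free run. Compare only where both conditions stay mobile, and check the effect's direction atomistically.

If the ions already exchange frequently in unbiased runs, you can get the profile more cheaply from their density as -kT ln(ρ/ρbulk). Either way, trust the difference between conditions more than the absolute depths, since coarse-grained ion hydration is crude.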